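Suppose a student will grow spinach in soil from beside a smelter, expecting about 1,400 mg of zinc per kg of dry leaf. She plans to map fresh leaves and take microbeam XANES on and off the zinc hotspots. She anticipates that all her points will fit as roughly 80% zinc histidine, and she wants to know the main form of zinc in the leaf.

Question 1. Would such agreement show that histidine dominates the leaf?

It would not. In spinach like this, microbeam points can resemble each other, with histidine-like hotspots, while ground leaf is closer to zinc malate.

Question 2. How much could her points establish?

She should place them on a representative map's intensity histogram, allowing for thickness. Dividing the background-subtracted counts in the sampled intensity range by the map's total gives w, that range's share of the zinc. Assuming her fitted fraction f holds across the range, the whole-leaf fraction lies between w × f and w × f + 1 − w. If w were 0.25 and f were 0.8, the limits would be 20% and 95%, leaving dominance unsettled.

Question 3. What should support her conclusion?

She needs a bulk spectrum with the same beamline, foil calibration and standards. She should measure a broad intact area, then grind and remeasure it, favouring the intact spectrum if grinding changes it. Her whole-leaf claim should rest on that bulk result, with the points reported as local.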